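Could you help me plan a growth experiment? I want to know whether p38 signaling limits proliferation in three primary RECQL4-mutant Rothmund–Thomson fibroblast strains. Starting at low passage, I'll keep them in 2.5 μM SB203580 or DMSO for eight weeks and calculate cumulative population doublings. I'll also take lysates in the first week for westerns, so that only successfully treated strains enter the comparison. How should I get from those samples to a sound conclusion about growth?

Your inclusion rule matters most, and it should rest on a total MK2 blot. In young, dividing Rothmund–Thomson fibroblasts, your dose eliminates activated MK2, the kinase connecting p38 to HSP27, yet leaves the customary marker, phospho-HSP27, undiminished. Screening on that marker could exclude properly treated strains.

Replace the drug daily, and lyse treated and DMSO cultures while they are cycling. For each strain, find the MK2 doublet in DMSO, without which you can't make a call. Isoforms can mimic this doublet, so verify that the upper band grows after 45 minutes in 30 μM anisomycin and disappears when lysate is treated with phosphatase.

Include a strain when SB203580 removes that band and leaves the lower one. If it remains, troubleshoot your stock and dosing. Then compare each included strain's doublings with those of its own control. Don't add more drug to suppress phospho-HSP27, since any growth change might then involve JNK or other kinases.

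Why does HSP27 stay phosphorylated? That hasn't been settled. A route that bypasses p38 and MK2 might be responsible, or a trickle of pathway activity might suffice without producing a visible MK2 band. Your inclusion rule is the same either way. The distinction matters if growth fails to improve and you want to dismiss p38, because band loss doesn't establish a full block.

In that event, find a dose of VX-745, starting at 1 μM, that prevents anisomycin-induced HSP27 phosphorylation in normal cells. Give replicate patient cultures DMSO, SB203580 or both inhibitors for three days, then compare phospho-HSP27 divided by total HSP27. A drop with SB203580 alone means either marker will serve. A drop only with both suggests partial inhibition, so repeat the key growth comparison with the combination. No drop favors a separate route without proving a full block, and in that case you should continue qualifying cultures by MK2.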